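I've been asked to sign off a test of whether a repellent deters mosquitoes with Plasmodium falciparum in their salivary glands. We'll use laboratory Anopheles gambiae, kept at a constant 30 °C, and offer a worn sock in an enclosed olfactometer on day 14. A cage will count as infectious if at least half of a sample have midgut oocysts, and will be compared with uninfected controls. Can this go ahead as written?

The group label depends on a precursor of the state that we care about. Precursors can be plentiful while the finished product stays rare, because the remaining steps have their own ways to fail. In Hydra, gadolinium multiplies the cups that engulf fluid with no detectable gain in filled vesicles. If our oocysts are equally poor guides, the "infectious" cages will hold mostly gland-negative insects, and we could pass a repellent that fails against the dangerous few.

At this temperature I should expect exactly that dilution. Although nearly every oocyst-positive mosquito becomes gland-positive in moderate conditions, heat above 28 °C wrecks this conversion, leaving about 14% at 30 °C. A cage with 50% oocyst prevalence would be about 7% infectious.

I'll send the plan back. We need a pilot with 10–60 gland dissections daily, continued to the plateau, to estimate conversion separately from establishment and speed. We should size the experiment on oocyst prevalence times conversion, then classify each tested mosquito by dissecting its glands afterwards.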